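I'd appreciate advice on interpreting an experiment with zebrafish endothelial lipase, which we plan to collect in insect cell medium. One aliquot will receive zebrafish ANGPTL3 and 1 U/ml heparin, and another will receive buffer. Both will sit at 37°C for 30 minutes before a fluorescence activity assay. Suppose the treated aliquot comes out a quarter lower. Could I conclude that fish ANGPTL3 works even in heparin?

Run enzyme with heparin alone, for the same incubation, before concluding anything. For human endothelial lipase in HEK 293T medium, that dose can quicken activity loss while blocking mouse ANGPTL3. Your fish proteins may differ, but decay could explain the whole drop.

Calculate 1 − (activity with heparin and ANGPTL3 / activity with heparin alone). Also test with and without ANGPTL3 at just 0.008 U/ml heparin, to see whether it inhibits there. Claim inhibition at 1 U/ml only if the combined treatment falls reproducibly below heparin alone.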